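Bright light, used to silence inhibitory neurons in an awake mouse, can leave the auditory cortex firing in bursts long after the lamp is off. Later trials then sample a disturbed circuit, possibly hiding what those neurons normally do.

Yeast given mating pheromone with concentrated sorbitol often die, for unknown reasons. Dead cells can glow red, so in an experiment with red and green reporters they seem to have chosen one signalling pathway. In both cases, harm from the treatment gets recorded as biology.

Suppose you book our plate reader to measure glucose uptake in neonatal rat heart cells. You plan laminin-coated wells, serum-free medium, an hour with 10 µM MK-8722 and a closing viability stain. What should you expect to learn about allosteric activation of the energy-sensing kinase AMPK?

Your drug, like the light and the sorbitol, may be strong enough to harm what the readout relies on. Here the vulnerable part is the mitochondrion. At 10 µM, MK-8722 impairs respiration in cultured skeletal muscle cells, which can raise AMP and activate AMPK indirectly. We suspect the same in heart cells, so any gain in uptake may overstate the allosteric effect. A stain exposes dead yeast, but will pass living cells that respire poorly.

Before booking, titrate from 0.1 to 10 µM under your assay conditions, with phenformin as an energy-stress control. Blot for phosphorylation of the substrates ACC and raptor, and of AMPK at Thr172. Treat rising phospho-Thr172 as a warning to check oxygen consumption. Bring us cells given the lowest dose that strongly phosphorylates the substrates with Thr172 near baseline, probably about 1 µM or less.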